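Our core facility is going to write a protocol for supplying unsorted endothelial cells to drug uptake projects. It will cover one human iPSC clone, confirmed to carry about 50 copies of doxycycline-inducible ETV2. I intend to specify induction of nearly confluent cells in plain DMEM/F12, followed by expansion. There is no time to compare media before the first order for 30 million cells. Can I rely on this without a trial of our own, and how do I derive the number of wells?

Yes. Dense human pluripotent cultures with roughly 30–50 copies are where this method is known to work.

Suppose a harvest holds E live CD31+CD144+ cells and U other live cells. Purity is E/(E + U), and unsorted supply requires both a high ratio and a large enough E.

The induction medium takes care of the ratio. Plain DMEM/F12 gives over 95%, against about 80% for mTeSR and 30% for LaSR. Added insulin lowers it, so do not substitute Advanced DMEM/F12, which contains insulin.

A ratio says nothing about the total, which falls during induction. Expansion brings it to roughly four cells per stem cell seeded. Thus, wells = cells ordered/(4 × 2 million seeded per well), or about four here.

Seed five for a margin, using Matrigel-coated six-well plates and mTeSR with 10 µM Y-27632. Rinse after 24 hours, then feed plain DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours. Detach with Accutase and replate at 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Feed the next day and deliver the day after.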